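Whatever travels with a structure is liable to be recorded as part of it. I met this twice in today's reading. Spinning down vesicles from infected cultures also brings down virus, so viral RNA joins the apparent cargo. Repeating the preparation simply collects both again.

Likewise, loose cells atop a cultured epithelium can take up a reporter and be counted as successful delivery to the layer below. It takes a side view of each positive cell to tell which population it belongs to.

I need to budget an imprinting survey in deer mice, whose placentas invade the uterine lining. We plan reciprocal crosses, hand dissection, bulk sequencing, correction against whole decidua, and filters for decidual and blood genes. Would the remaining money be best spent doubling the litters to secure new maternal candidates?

Every dissection will cross the same intimate boundary, so replicates will share the same stowaways. Maternal cells touching trophoblast correspond to the virus in the pellet or the cells atop the sheet. In laboratory mice, their specialised transcripts probably evade correction because whole decidua dilutes them. I suspect that here too. More litters could make a false maternal call highly significant, with balanced genome-wide ratios and no warning from either filter.

I'll keep ordinary replication and spend the remainder on identifying the source. That means in situ hybridisation across the boundary, followed by allele measurements in trophoblast cells genotyped as fetal. New maternal candidates stay out of the imprinting analysis until those cells show the bias.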